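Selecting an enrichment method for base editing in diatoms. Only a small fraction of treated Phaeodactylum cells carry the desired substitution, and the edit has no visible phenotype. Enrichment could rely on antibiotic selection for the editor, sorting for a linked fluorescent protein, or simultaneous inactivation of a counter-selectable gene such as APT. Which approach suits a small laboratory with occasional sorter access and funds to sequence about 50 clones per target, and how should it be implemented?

I would use APT co-editing, with antibiotic selection first to establish the editor. Resistance and fluorescence report delivery or expression, whereas surviving 2-fluoroadenine (2-FA) selects for cells in which editing has worked.

1. Build one episome carrying the editor and both guides. Aim for an early APT stop codon with a cytosine editor, or a splice site or essential residue with an adenine editor.
2. Conjugate and select on 50 to 100 µg/ml zeocin in half-salinity agar.
3. Pool the colonies and grow them for one to two weeks, allowing both alleles to be edited and existing APT protein to dilute out.
4. Plate on 10 µM 2-FA plus 5 µg/ml adenine, with wild-type cells to confirm killing and reveal spontaneous resistance. Adenine improves recovery of APT knockouts while selection stays effective, but it harms wild-type cells, so keep it out of routine cultures. The gain after an outgrowth is uncertain, so split your first pool between plates with and without it.
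5. Sanger sequence the target from pools before and after 2-FA. If editing is barely detectable afterwards, change the guide before spending on clones.
6. Sequence about 20 clones, saving the remaining budget for subclones, since colonies are often mosaic. Check both alleles and bystander edits.
7. Passage without zeocin to lose the episome.

APT loss is permanent, so use an APT-only edited line as your control. If you need intact adenine salvage or successive rounds of editing, use antibiotic selection plus one sort for a fluorescent protein linked to the editor.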